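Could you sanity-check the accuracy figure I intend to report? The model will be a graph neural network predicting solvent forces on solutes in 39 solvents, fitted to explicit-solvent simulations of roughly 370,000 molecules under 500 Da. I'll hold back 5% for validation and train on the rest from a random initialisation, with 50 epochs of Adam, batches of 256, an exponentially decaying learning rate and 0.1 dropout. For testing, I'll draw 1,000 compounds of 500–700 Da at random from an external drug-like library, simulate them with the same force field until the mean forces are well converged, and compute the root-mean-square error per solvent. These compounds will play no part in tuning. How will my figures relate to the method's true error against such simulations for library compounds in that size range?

The first thing I notice is that the model trains below 500 Da and is tested at 500–700 Da. Larger molecules can fold and bury atoms in ways that are scarce in training, so the error may well exceed the validation error. But the quantity I want is the error on those larger library compounds, and I am sampling that population directly at random. Any extrapolation penalty is therefore included in the measurement. The size ranges also separate test compounds from training compounds, and the test set has no influence on tuning.

Next I consider noise in the reference forces. Independent simulation noise adds to the model error in quadrature, inflating the reported figure. It would need to reach about a third of the model error to raise the RMSE by 5%, whereas noise at a tenth adds only 0.5%. With well-converged mean forces, I expect little inflation. Shared force-field shortcomings don't bias this comparison either, because the simulations are the stated reference.

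Finally, a few badly predicted compounds could dominate the squared error. If the per-compound mean squared error has a standard deviation of one to two times its mean, 1,000 compounds give a relative standard error in RMSE of roughly 2–3%. Much heavier tails would widen that, but I have no particular reason to expect them. Bootstrapping whole compounds will give a suitable interval, since atoms within a molecule are correlated.

I expect my per-solvent figures to be essentially unbiased estimates of the trained model's true error against these simulations for 500–700 Da compounds from that library, probably within several percent. I can report them as such, whether or not they turn out higher than the validation figures.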